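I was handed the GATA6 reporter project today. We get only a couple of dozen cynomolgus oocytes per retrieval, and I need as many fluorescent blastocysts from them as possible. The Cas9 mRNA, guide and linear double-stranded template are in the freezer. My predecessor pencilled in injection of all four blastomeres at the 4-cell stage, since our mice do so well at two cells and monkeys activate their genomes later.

That timing is extrapolated from mice, and these are macaques. Their knock-in rate seems highest in zygotes, much lower at two cells and lowest at four, so chasing genome activation would waste embryos. I'll inject once two pronuclei show, looking from six hours after sperm injection. To gain more, I'll curb competing end joining with CasRx mRNA (100 ng/µl) and four POLQ guides (50 ng/µl each). Support for the ranking is thin, but I'd need to see later injection beat zygotes side by side before switching.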